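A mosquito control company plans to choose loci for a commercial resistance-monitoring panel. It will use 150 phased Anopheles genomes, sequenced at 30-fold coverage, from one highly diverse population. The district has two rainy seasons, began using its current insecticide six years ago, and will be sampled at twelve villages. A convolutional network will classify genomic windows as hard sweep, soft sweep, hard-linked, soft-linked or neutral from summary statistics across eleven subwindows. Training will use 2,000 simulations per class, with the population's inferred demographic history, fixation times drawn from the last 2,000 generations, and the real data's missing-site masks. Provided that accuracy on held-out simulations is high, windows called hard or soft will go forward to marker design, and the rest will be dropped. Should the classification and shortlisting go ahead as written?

What would high held-out accuracy tell me? It would show that the network recognises sweeps like those simulated, so I need to ask whether resistance loci resemble them.

Could data quality or demography spoil the match? Thirty-fold coverage and 150 phased genomes are ample, and training includes the inferred history and real masks. Could the villages or rainy seasons mislead it? The samples come from one population, and its high diversity argues against severe recurring crashes. That diversity also makes soft sweeps plausible, but they have their own class.

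Does the timing fit? At roughly twelve generations a year, six years gives 6 × 12 = 72 generations. That is only 72 / 2,000 = 3.6% of the range of fixation times. More seriously, drawing a fixation time means that every training sweep has finished.

Would a real one have finished? With a substantial advantage of 0.1 per allele copy, rising from 1% to 99% takes about 2 × ln(99) / 0.1 ≈ 92 generations. Stronger selection or earlier insecticides could have fixed some alleles, but rarer starting variants, fitness costs and competing resistant haplotypes could leave many at intermediate frequency. Those are also the alleles most worth monitoring.

What would the network call them? A partial sweep leaves long shared haplotypes alongside plenty of ancestral diversity. It might be called soft, which would be harmless, but it might be called linked or neutral and be discarded. Results differ between labs on how often such networks miss partial sweeps. Held-out simulations containing only completed sweeps cannot reveal that loss.

So should it go ahead as written? No. I would retrain with ongoing hard and soft sweeps, including onsets within the insecticide period and a broad range of present frequencies, and shortlist partial sweeps alongside completed ones. As one precaution, I would keep established resistance loci such as Vgsc, Ace1, Gste2 and the Cyp6 cluster in contention whatever their labels.

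I expect retraining to recover candidates that the original scheme would drop. I am confident that the training set omits the most relevant case, but unsure how many loci that omission would cost.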